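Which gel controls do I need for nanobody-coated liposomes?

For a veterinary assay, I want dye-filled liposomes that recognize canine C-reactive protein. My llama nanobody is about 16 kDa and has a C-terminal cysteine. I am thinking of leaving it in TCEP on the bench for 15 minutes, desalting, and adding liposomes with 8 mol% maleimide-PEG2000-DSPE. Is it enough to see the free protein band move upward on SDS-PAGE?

You also need to see what it turns into. One PEG-lipid should bring your protein to roughly 19 kDa. With your recipe, a similarly sized nanobody gives a band around 25 kDa that is distinct from its dimer. The best guess is that TCEP breaks the structural disulfide too, letting additional lipids attach. How general this is remains unsettled, since it comes down to one protein and gels without numbers.

The useful control is therefore a gentler reduction. Use TCEP at 200 times the molar amount of protein, and desalt after just 5 minutes at room temperature. Keeping your 15 minutes but working on ice also cuts down the heavy band. I would additionally switch to 4 mol% maleimide-PEG-DSPE plus 4 mol% methoxy-PEG-DSPE, which looks closer to single attachment on a gel.

Run three lanes containing free protein, gentle conjugate and harsh conjugate, with both conjugates made from one liposome stock. With no heavy product, stay with your routine. With an unchanged proportion, go milder and consider PEG migration artifacts or amine side reactions. With proportionally more after harsh treatment, choose the gentlest reduction that still gives good coupling.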